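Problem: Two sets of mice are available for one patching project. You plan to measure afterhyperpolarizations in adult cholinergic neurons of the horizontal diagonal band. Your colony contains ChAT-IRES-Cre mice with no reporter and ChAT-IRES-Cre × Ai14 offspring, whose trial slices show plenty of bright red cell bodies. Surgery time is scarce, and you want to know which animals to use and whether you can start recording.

Action: Use the Ai14 offspring once they pass a stain for choline acetyltransferase (ChAT). In the basal forebrain, nearly all cells labeled by such crosses are usually cholinergic, so adult viral injection generally adds no specificity.

Check: Brightness cannot establish identity, because even brief developmental Cre expression leaves a permanent mark. Labs also get differing results. Stain sections at your recording age and, within the diagonal band, divide the number of red, ChAT-positive cells by the number of red cells. Aim for 95% or more. Inspect every mouse and exclude the occasional animal with obvious off-target expression.

If the cross fails: Give the reporter-free mice about 30 nl of a Cre-dependent fluorophore AAV at roughly eight weeks, and patch four weeks later, away from the track. Apply the same staining test. If injected Cre-negative littermates show label, lower the titer or change the batch.

If you change drivers: Start with virus for Vgat-IRES-Cre, since its reporter cross can also light up the majority of cholinergic neurons in this region.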